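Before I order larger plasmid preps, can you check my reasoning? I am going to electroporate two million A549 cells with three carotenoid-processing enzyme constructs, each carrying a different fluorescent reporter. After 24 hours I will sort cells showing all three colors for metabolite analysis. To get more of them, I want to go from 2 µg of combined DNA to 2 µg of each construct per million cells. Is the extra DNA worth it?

Yes, it is. A larger dose fails to improve co-expression when the plasmids go in by lipofection, but you are using electroporation, where this increase raises the triple-positive share several-fold. Those cells will still be a minority, around a fifth or a sixth of the ones expressing anything, so allow for that when booking sorter time and keep your three-color selection. For your two million cells, mix 4 µg of each construct, making 12 µg in all. Order the larger preps and use the higher dose.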